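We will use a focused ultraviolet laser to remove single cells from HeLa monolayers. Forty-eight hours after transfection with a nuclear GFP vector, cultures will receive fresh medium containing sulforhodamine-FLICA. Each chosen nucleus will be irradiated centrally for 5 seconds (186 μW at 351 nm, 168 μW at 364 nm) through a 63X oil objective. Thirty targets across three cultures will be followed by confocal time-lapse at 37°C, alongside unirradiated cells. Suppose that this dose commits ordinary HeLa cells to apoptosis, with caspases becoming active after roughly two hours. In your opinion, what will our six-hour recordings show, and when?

The targets differ from ordinary HeLa cells in containing GFP and being bathed in FLICA. GFP could sensitise them to ultraviolet light, and unirradiated controls would not reveal this. However, common GFP variants absorb relatively weakly at 351–364 nm, and their shielded chromophore generates reactive oxygen inefficiently. The roughly 1.8 mJ exposure is already lethal, so GFP would have to add substantial damage to shift the timing, which is unlikely.

FLICA inhibits the caspases that it labels, so continuous exposure could slow cell disassembly. It binds only after activation, however, and that binding produces the retained signal. Some delay in fragmentation is therefore plausible, but rescue or complete loss of labelling is unlikely.

The recordings should show targets accumulating red fluorescence from roughly two hours, becoming clearer over the following hour or two. Nuclear GFP may bleach immediately on irradiation, which does not itself indicate death. Rounding, shrinkage and blebbing should accompany or follow labelling, although fragmentation and detachment may be incomplete at six hours. Unirradiated cells should remain spread and largely FLICA-negative.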